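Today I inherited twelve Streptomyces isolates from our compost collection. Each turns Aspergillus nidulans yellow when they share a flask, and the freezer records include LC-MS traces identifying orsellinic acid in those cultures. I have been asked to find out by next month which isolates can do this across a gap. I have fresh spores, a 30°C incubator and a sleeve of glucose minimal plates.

Those plates are tempting, but what would a blank mean? Minimal agar still grows a dense mat, which could hide a real response. The likely explanation is that a limited dose gets shared among too many cells, though nutrients might also act directly. Either way, I need thin hyphae where the signal arrives.

So I will leave carbon and nitrogen out of the base agar, using just 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. Food goes only into two 15 mm wells, with Aspergillus minimal agar for the fungus and M79 for the isolate. Each gets 1 µL of spores, at 5 × 10⁶/mL and 5 × 10⁸/mL respectively. I don't know the best spacing, so I'll try three and watch the facing edge for about a week.

Could hunger itself cause yellowing? A fungus-only plate will tell me, whereas enriching the agar would bring the mat back. If colour is faint, I'll thin the fungus further. Positives get retested with the bacterium inside dialysis tubing, then confirmed by LC-MS.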